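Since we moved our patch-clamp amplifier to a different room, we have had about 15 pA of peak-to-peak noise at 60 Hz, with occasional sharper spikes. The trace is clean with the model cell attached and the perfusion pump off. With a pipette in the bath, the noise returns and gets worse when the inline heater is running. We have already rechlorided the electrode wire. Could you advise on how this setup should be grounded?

Ground everything to one point, with the bath grounded only through the headstage reference. Your likeliest problem is the perfusion line carrying hum into the bath, with the heater adding pickup or a ground loop. The model cell bypasses both.

Connect the cage, table, microscope and manipulators by separate short, thick wires to one copper bar, and join that to the amplifier's signal ground. Power the rig from one outlet, keep power supplies outside the cage, and never disconnect a safety earth.

Then put a pipette in the bath and unplug both pump and heater. If the hum persists, check the bath pellet and its lead, clean off salt or leaks around the chamber, and switch off lights and nearby equipment in turn. If the trace is clean, restart the pump. Noise now implicates the fluid lines, so add drip chambers to inflow and outflow and shorten the tubing. Spikes that follow the rollers or suction suggest static or slurping.

Add the heater last. Ground its housing or shield to the bar, keeping that connection only if it helps, and route its cable away from the headstage. Spikes that track heating suggest controller switching.

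If noise remains, try gravity feed and a linear DC heater supply, and have the new outlet's earth tested. About 1 to 2 pA of residual hum is a reasonable target.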